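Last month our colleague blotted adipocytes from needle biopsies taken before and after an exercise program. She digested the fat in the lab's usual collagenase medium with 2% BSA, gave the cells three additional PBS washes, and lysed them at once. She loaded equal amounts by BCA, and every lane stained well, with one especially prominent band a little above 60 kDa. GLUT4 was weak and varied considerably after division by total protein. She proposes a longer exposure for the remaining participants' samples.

A longer exposure will not repair these ratios, because the prominent band is probably albumin from the digestion. The additional washes were sensible, but BSA can outlast them. Just 5 µL of her medium carries 100 µg, enough to fill ten lanes.

When albumin forms a fraction f of measured protein, the cellular load equals the nominal load × (1 − f). If f were one half, a 10 µg lane would hold 5 µg from cells, and normalized GLUT4 would read about half its true value. Uneven carryover could imitate or hide an exercise effect. Antibody bound to albumin can also pass for GLUT4, which runs slightly lower, at about 54 kDa.

Since her cells go directly into lysis buffer, she should prepare both the collagenase medium and the washes without BSA. The effect on yield has barely been examined, so she should first divide a biopsy, isolate it both ways, compare recovery and probe for BSA. Existing lysates can be normalized to validated actin, excluding any band that tracks albumin.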